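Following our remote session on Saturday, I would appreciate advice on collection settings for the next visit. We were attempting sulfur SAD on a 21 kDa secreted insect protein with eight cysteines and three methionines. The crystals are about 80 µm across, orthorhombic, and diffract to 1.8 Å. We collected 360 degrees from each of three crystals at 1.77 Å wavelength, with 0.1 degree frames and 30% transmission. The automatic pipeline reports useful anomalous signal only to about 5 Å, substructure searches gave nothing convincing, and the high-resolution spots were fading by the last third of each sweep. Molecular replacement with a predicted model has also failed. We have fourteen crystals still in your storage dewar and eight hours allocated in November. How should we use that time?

I would spend it on many low-dose sweeps and merge across crystals. The fading points to radiation damage, which easily swamps an anomalous signal of about 1.5%. Your crystals diffract well enough for this to work.

Beforehand, reprocess Saturday's data using only the first half to two thirds of each sweep, and merge with xia2.multiplex or XSCALE, keeping Friedel mates separate. Check the space group too, since a missed screw axis or twinning could explain both failures.

In November, stay at 1.77 Å, or move to about 2 Å if the beamline performs well there. Match the beam to the crystal, keep 0.1 degree frames and the same exposure, and start at 2 to 3% transmission. Check this with RADDOSE-3D, aiming for roughly 0.5 MGy per 360 degrees and under 5 MGy per crystal. Weak images are fine on a photon-counting detector. Collect four to eight sweeps per crystal, changing kappa or chi by 10 to 15 degrees between them if available, and stop when the scaling B factor has changed by about 5 Å².

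Allow an hour for screening, five for the best eight to ten crystals, and two in reserve. Merge as you go, dropping crystals whose cells or intensities disagree. Aim for multiplicity around 100 and anomalous signal to 3 Å or better. Save one crystal for a high-resolution dataset near 1 Å wavelength, which will help density modification and tracing.

Your cysteines probably form four disulfides, so start SHELXD with seven sites, treating each disulfide as one. Try cutoffs from 2.5 to 3.8 Å with 10,000 trials, look for a distinct cluster of high scores, and test both hands in SHELXE.

If you can grow more crystals, bring a few soaked for 30 to 60 seconds in cryoprotectant with 0.5 M sodium iodide, which gives a much stronger signal at the same wavelength. Failing that, apply to a long-wavelength beamline such as Diamond I23.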